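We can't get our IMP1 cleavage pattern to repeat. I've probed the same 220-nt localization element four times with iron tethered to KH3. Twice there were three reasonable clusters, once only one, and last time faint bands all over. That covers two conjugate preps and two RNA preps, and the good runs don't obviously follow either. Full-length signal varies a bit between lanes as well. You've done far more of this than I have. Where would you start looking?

I'd start with the cleavage reagents and how much specific complex forms each day, since the good runs don't follow either prep. Make ascorbate and dilute peroxide immediately before use, fix the timing and temperature, and equalize glycerol carryover, because it scavenges radicals. Weak cleavage could leave only your strongest cluster visible.

Next comes assembly. Refold the RNA identically each time, spin a freshly thawed conjugate aliquot, and hold the protein to RNA ratio constant. Too little active protein loses clusters, while excess binds everywhere. Bands all over could also mean free iron or RNase, so desalt the conjugate again.

For the next run, use one RNA prep and both conjugates in duplicate, with a gel shift on part of each binding reaction. Include RNA alone, conjugate without ascorbate or peroxide, and mock-labelled cysteine-free protein. A poor shift points to assembly, and a good shift without cuts points to reagents or poor labelling. Bands without activation suggest degradation, while activation-dependent bands in the mock suggest stray iron. If those look clean but cleavage stays diffuse, lower the protein and add tRNA.

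Before that, requantify your four gels against total lane signal, since uneven recovery may explain some of the variation. Compare only lanes with at least roughly 70% full-length RNA.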